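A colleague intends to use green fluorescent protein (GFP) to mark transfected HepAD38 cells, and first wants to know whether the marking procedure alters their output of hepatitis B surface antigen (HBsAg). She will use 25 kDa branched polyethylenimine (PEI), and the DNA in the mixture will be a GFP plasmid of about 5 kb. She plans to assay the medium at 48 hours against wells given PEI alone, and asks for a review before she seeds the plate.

The comparison is fair as planned. This pairing of cells, carrier and readout deserves a second look, because branched PEI complexed with short DNA lowers HBsAg in HepAD38 medium without any targeting. With unmodified strands of 30–40 nucleotides, the loss is about half. PEI alone does not produce it, so an oligonucleotide judged against PEI-only wells gets credit for an effect of the complex.

That effect needs short DNA, however, and her only cargo is a plasmid of about 5 kb. PEI carrying such a GFP plasmid leaves HBsAg unchanged at 48 hours in these cells. She can follow the ordinary procedure.

1. Seed replicate wells at one density from a single cell suspension, and keep the culture conditions the same throughout.
2. Prepare the plasmid complexes by the lab's usual recipe. Make the control mixture with the same amount of PEI, replacing the plasmid with its buffer.
3. Treat both sets together. Keep medium volumes and any medium changes identical, so that antigen accumulates for equally long in each.
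4. At 48 hours, collect the medium, confirm GFP expression and check viability as usual.
5. Measure HBsAg in all samples in the same immunoassay run, at a dilution that falls within the standard curve.
6. Divide the mean concentration in the plasmid wells by the mean in the PEI-only wells, and report that ratio with its variation across independent transfections. She should expect a value close to one.

A scrambled oligonucleotide would be a poor extra control here. It would resemble nothing in her experimental wells, and with PEI it could introduce a drop that her own transfection does not cause. Nor does she have any reason to buy another carrier. She should seed the plate and use PEI alone as her baseline.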